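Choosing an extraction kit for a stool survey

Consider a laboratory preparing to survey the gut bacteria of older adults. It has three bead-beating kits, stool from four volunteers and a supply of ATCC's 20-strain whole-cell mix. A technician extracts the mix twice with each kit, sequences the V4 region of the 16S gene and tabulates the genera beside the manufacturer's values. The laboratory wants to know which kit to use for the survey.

Such a table records how one manufactured cell preparation behaves during extraction and sequencing. A mismatch can therefore belong to the product as well as to the kit. With this mix, Bacillus may exceed 30% of reads against a nominal 6%, even when a kit handles other material well. The cause is unknown, and choosing the nearest match may favor the wrong kit.

The essential safeguard is a whole-cell mock from a different supplier. Extract both mocks at least twice per kit, including blanks and each volunteer's stool. A matching DNA standard detects later errors but cannot separate poor extraction from unusual cells. Weight cell fractions by 16S copy number, rescale them to total one, and compare observed with expected genus shares.

Suspect a kit that fails both mocks while its competitors pass. When every kit severely skews one mock alike yet recovers the other within roughly threefold, report the first and rank on the second. Never adjust lysis to fit the anomalous label. These magnitudes rest on little evidence, so try another lot where possible.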